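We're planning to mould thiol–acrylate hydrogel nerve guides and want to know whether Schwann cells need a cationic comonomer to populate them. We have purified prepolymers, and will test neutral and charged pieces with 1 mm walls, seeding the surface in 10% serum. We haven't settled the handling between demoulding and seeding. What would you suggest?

That interval could decide your answer. A solid formed from a liquid mixture can hold on to whatever didn't react. If this discourages cells, an additive that makes up for it gets credit for being essential, when better cleaning might have done the same job.

Your comonomer could be such an additive. For glioblastoma cells on this type of gel, strong charge hides poor colonization after brief rinsing, which is probably caused by leaching polymer or solvent. Whether Schwann cells behave alike is untested, but you risk building in a component you don't need.

I'd dialyze finished pieces of both formulations for several days in a large excess of water, changed every day, and compare them with pieces cast later and simply rinsed. Disinfect the dialyzed set in 70% ethanol for one hour, along with some undialyzed pieces to reveal what ethanol does alone. Wash everything three times in sterile PBS, equilibrate in medium and seed on the same day. Check that soaking hasn't altered swelling or stiffness. Count after a few hours and on days 3 and 7, and call the comonomer necessary only if neutral pieces still fail once longer dialysis brings no further improvement.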